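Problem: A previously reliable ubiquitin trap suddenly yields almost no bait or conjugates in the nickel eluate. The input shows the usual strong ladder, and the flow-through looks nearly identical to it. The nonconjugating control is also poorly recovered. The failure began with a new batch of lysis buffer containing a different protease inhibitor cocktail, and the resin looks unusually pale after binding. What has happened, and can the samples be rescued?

The new cocktail almost certainly contains EDTA, which has stripped the nickel from your resin. That explains the pale beads, the unchanged flow-through and the loss of the nonconjugating control. The strong input ladder shows that the trap still works. Check the label, or mix a little fresh resin with the new buffer with and without cocktail and compare the color.

The samples should be recoverable if you kept the flow-through. It contains EDTA and chelated nickel, so desalt it or dialyze against two or three changes of at least 100 volumes of EDTA-free binding buffer. Keep your usual denaturant present. For native samples, work cold with EDTA-free inhibitors and 10 to 20 mM fresh NEM to protect the conjugates from deubiquitinases. Confirm that the pH is about 8, then bind to fresh resin.

Try a small aliquot first and blot input, flow-through and eluate. If buffer exchange is impractical, use an EDTA-tolerant resin such as Ni Sepharose excel. If the flow-through is gone, treat any remaining lysate the same way.

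Should the cocktail prove EDTA-free, remake the buffer, since a chelator may have gone in by mistake. For future preps, use an EDTA-free cocktail, and either discard the pale resin or clean it and recharge it with 100 mM nickel sulfate.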